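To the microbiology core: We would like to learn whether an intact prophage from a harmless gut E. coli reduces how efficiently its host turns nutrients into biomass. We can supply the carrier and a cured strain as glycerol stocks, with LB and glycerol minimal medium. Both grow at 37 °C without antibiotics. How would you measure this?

You want to measure production in cells that may also be destroying themselves. Whatever breaks down before sampling goes uncounted, so lysis by your prophage would make the carrier seem metabolically inefficient.

We can only suspect this for your phage. K-12 carrying the O104:H4 outbreak Stx2a phage can grow normally in LB, then crash in early stationary phase to some 10-30% of its parent's final optical density, probably through spontaneous induction. Yet lysogens of the Stx2a phage 933W can release nothing detectable uninduced.

We therefore propose continuous 24-hour curves, reporting doubling time, peak and final density. For each medium, we will compare phage copies per chromosome by qPCR between the exponential starter and the final culture, sampled whole. If density falls while copies soar, that yield gap should not be reported as metabolic efficiency.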